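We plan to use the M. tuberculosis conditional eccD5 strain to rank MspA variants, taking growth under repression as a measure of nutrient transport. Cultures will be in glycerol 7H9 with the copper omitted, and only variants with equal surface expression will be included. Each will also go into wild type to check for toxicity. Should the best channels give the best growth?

Best answer: Unequal expression is what usually spoils such rankings, but you're matching that.

My concern is that your score treats all influx as beneficial. A route that feeds a compromised cell can also deliver things it can't tolerate, so growth reports the balance of the two.

Your medium retains zinc, and the ordinary 7H9 amount inhibits this strain when it expresses MspA, even with copper gone. Probably the cells can't detoxify what the porin admits. A good channel could therefore score badly, although I can't predict the order. Your toxicity check is likely to miss this, because wild type with MspA grows normally.

Do the ranking in a base made from scratch with neither copper nor zinc, using 0.5% glycerol and 0.01% tyloxapol, without albumin or Tween. Start without iron too, but restore 40 mg/L ferric ammonium citrate if growth is too weak, as it's tolerated. Also run every variant unrepressed beside the empty vector. Sensitivity can appear without repression, so suspect metals if any variant lags there.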